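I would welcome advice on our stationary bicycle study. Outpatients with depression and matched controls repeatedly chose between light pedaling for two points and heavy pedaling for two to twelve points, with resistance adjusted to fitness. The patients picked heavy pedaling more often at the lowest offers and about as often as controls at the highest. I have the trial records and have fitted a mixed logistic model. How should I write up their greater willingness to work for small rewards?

First plot each rider's choices by offer and count, by group, those who always picked heavy pedaling. Such people can be roughly threefold more common among patients, producing your low-offer excess while hiding a high-offer deficit in the remainder. Your random effects may not accommodate them. Reports are inconsistent, so check your own counts with Fisher's exact test.

Refit without those riders and publish both sets of contrasts with confidence intervals, labeling the refit post hoc. Dropping them lowers means automatically, so if conclusions change, describe their prevalence and the remaining riders' behavior as separate findings.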